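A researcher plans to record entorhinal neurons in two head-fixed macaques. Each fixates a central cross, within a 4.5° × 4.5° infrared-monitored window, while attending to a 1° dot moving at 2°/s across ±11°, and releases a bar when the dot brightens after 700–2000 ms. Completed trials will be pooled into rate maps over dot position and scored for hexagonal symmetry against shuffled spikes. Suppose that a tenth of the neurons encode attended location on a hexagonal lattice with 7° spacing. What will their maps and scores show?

If I imagine these maps misleading me despite good fixation records, my first suspect is the movement that the window permits. The monkey could drift towards the dot on every trial without ever breaking fixation, so that gaze-related firing was plotted as attention.

But the eyes can move only ±2.25° while the dot covers ±11°. Even gaze that tracked the dot across the whole window would span less than one 7° period, so a gaze grid of that spacing would give a broad bump or gradient. To mimic the lattice, I would need a gaze code with a spacing of roughly 1.4° or less, together with very consistent scaled tracking. Trained monkeys usually stay within about a degree of the cross, which makes this less likely still. Small eye movements could blur the fields slightly, and the recorded eye traces let me check that.

Next I wonder whether short trials could hide the pattern. Each covers only 1.4–4°, so none shows a full period. However, a lattice fixed in space assembles correctly from fragments, provided the pooled trials cover the field. A 7° hexagonal lattice has one peak per roughly 42 square degrees, giving about eleven peaks in a 22° square. That is enough to produce the inner ring of the autocorrelogram, although the edges will make scores somewhat noisy.

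I therefore expect the encoding neurons to show about ten or so firing fields in a triangular arrangement, with six autocorrelogram peaks roughly 7° from the centre and 60° apart. Their scores should be positive and, for adequately sampled cells, above the shuffled threshold, while the other neurons mostly fall within the shuffled distribution. With a 95th-percentile cutoff and time-shifted spikes, up to roughly 14–15% of all cells would pass, comprising the true tenth plus chance positives, and fewer if some fire weakly. The design should reveal the lattice.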